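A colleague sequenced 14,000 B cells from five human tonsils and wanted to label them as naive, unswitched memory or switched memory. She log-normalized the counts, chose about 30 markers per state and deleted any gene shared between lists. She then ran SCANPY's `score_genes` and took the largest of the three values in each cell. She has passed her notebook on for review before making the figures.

These labels could merge different B cell states under one name. `score_genes` draws controls from 25 expression bins, and the highest is so broad that its lower genes score too low and its upper genes too high. Markers often sit there, so each list acquires an offset that can outweigh the biology. Deleting shared genes does not remove it.

She should rescore with Adjusted Neighborhood Scoring:

1. Combine the B cells from all five tonsils and order genes by mean log-normalized expression.
2. Discard markers among the 50 most expressed genes, which cannot be matched.
3. For each list, take its genes out of the ordering and calculate rolling averages over 100 consecutive gene means.
4. Give each marker, as controls, the window closest to its own mean. This is the essential change.
5. In every cell, average marker expression minus mean control expression across the list, and choose the highest-scoring state.

Before drawing figures, she should confirm that each score averages near zero overall and that no list wins in every independently identified B cell group.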